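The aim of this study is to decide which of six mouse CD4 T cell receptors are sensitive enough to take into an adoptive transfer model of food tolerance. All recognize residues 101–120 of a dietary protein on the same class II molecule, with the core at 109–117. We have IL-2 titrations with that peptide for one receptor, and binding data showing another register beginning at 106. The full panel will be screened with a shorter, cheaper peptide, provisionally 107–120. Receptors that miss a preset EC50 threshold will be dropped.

**Screening peptide.** We will use 105–120, which begins four residues before the core's first position, P1. Starting at 107 preserves the conserved backbone contacts at P-2 and P-1, but native residues farther out can add severalfold to potency. Losing them could push useful receptors past the threshold. The core and residue 106 will stay native, because a second register that binds does not necessarily compete.

**Qualification.** Evidence for this default comes from one allele and mainly one epitope. We will therefore titrate the parent together with peptides starting at 105, 106 and 107, holding the C-terminus and terminal chemistry constant. A version of 105–120 with glycines at 105 and 106 will separate length from side-chain effects. We expect glycines to replace any native contribution only partly.

**Model.** Each curve will be fitted as response = baseline + (maximum − baseline) × dose / (EC50 + dose).

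**Decisions.** A shortened peptide qualifies only if it preserves both EC50 and maximum in repeated experiments. Improved activity after disrupting residue 106 would suggest competition. Any receptor that fails will be retested with the parent before exclusion.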